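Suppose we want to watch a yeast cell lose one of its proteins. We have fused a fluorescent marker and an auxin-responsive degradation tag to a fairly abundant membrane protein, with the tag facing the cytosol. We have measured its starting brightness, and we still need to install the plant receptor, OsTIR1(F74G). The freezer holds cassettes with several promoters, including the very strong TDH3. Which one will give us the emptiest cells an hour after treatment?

Take the moderate ADH1 promoter. You might expect more receptor to destroy more protein, but ADH1 already supplies enough. With 0.5 µM adamantyl-auxin, a target around the 80th to 90th abundance percentile can drop about 90% in half an hour and over 95% in an hour. TDH3 buys you nothing, and it can cost you twice, by removing more protein before treatment and leaving more afterwards. That penalty varies and is known from few targets, so measure yours. If depletion disappoints you, compare weak and moderate promoters before adding receptor.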